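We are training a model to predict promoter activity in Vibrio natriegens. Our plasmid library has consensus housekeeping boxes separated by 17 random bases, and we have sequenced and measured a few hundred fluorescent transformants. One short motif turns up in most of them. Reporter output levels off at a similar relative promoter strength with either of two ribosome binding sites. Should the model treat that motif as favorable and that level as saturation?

Neither conclusion is safe yet. Very strong promoters may prevent colony formation despite weaker translation, leaving a false plateau and enriching motifs that curb transcription. The evidence comes from one E. coli setup, so test your host. Transform replicate assemblies of your library, a poorly spaced version and a promoterless version, keeping DNA amounts and cells identical. Compare colony counts, then motif frequencies in several dozen clones apiece. If your library alone yields poorly and favors that motif, your model is probably learning survival along with strength, and the plateau is only a lower bound.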